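When two things can raise a score, a high value doesn't tell you which was responsible. Psychologists often count choices of the poorer of two options as exploration. Once the rewards are swapped, however, the poorer option is usually the old favourite, so people with stubborn habits are scored as adventurous.

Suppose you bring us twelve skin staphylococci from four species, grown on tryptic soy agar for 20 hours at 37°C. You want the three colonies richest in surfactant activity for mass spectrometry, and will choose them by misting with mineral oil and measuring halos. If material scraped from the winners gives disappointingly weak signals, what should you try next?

Before booking more instrument time, consider what else feeds your selection score, because candidates strong in that extra trait will crowd the shortlist. Much as habit adds to apparent exploration, ease of travel adds to halo width. Your species may make different phenol-soluble modulins, their surfactant peptides, and the poorly soluble ones probably stay near the colony. You could have passed over your most active isolate.

Halos alone can misrank staphylococci, and extra replicates won't cure that. We recommend retesting all twelve by drop spreading, which needs no movement across agar. Scrape each colony from an unsprayed parallel plate into 500 µL of sterile water, vortex for 10 seconds, and place 20 µL on flat Parafilm. Photograph after one minute, alongside water and 1% SDS. Send us both rankings, and choose your three by drop diameter.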